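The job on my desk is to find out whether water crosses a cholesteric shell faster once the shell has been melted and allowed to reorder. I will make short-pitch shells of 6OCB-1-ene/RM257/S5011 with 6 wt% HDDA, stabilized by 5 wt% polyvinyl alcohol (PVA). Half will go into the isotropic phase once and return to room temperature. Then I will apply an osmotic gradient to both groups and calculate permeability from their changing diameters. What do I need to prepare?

First I need to get PVA that is at least 98% hydrolyzed, before making any shells. My habit would be to take the 87–89% bottle, but in 5 wt% of that grade these shells survive heating and then burst within seconds of cooling back into the cholesteric phase. I would have controls and nothing to compare them with. In 98% or 99+% PVA they stay intact. Simply choosing longer chains would not help, because the outcome follows hydrolysis at both low and high molar mass.

That gives me this order of work.

1. I dissolve 98% hydrolyzed PVA (13–23 kg/mol) at 5 wt% in hot water, for both the inner and outer phases. The 99+% grade (85–124 kg/mol) would also do.
2. I measure the clearing range of my mixture, since the other temperatures depend on it.
3. I produce the shells while the mixture is cholesteric, warming to about 10 °C below clearing if needed, and anneal for about 12 hours at the production temperature.
4. I split the batch and take one half through clearing. If clearing starts near 48.5 °C, I heat at 5 °C/min to 43 °C, at 1 °C/min to 45 °C and at 0.3 °C/min to 50 °C. Once the shells are fully isotropic, I cool at 3 °C/min to 25 °C.
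5. I photograph both halves at 25 °C and start the osmotic measurement.

The heated shells should regain their color with an irregular texture, so my comparison will be between annealed shells and irregularly reordered ones. I should also see few or no focal conic domains near clearing, since high hydrolysis suppresses them. I don't need those for permeability.

The controls must share the stabilizer, or I would be changing the interface along with the thermal history. I will order the 98% grade and make both groups from a single batch.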